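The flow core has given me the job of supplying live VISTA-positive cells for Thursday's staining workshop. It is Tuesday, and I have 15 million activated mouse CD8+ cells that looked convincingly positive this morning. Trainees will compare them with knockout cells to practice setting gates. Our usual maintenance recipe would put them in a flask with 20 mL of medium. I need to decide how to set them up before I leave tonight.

That recipe gives 0.75 × 10⁶/mL, which suits growth but would probably leave my positives looking like knockouts by tomorrow. These blasts need around 3 × 10⁶/mL or more to keep surface VISTA, and at that density it should last through Thursday.

Fifteen million divided by three million allows me 5 mL. I will dispense 200 µL portions into a 96-well plate, treat the knockouts identically, and swap some medium tomorrow without adding volume. The number is only one laboratory's estimate, so I will check staining and viability tomorrow and again before class.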